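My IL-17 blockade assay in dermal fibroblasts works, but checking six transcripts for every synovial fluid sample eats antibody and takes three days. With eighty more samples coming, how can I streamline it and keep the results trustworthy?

I'd move to 96-well plates and replace the six transcripts with one or two secreted proteins, usually IL-6 and CXCL1 or IL-8 by ELISA. Let your existing data pick whichever best tracks the full panel. The smaller volume saves antibody, and dropping RNA work saves time.

Seed about 10,000 cells per well the day before. Preincubate fluid with your established antibody concentration for 30 to 60 minutes, then stimulate in 100 µl for 24 hours. Run blockade and isotype in triplicate on the same plate, plus a cell-free well per fluid, because synovial fluid contains these cytokines already. Eighty samples will fit on roughly a dozen plates with the edges left unused.

First, run 10 to 12 previously tested fluids, spanning strong to absent responses, and check that both methods agree on percent inhibition. If the fluid's own cytokines swamp the signal, use direct lysis RT-qPCR with your best two transcripts and one reference gene instead.

Use one fibroblast bank within a narrow passage range and one antibody lot. Give every plate medium alone, IL-17A with and without blockade, and an aliquot of pooled fluid to track drift.

Freeze the cells in lysis buffer after collecting supernatants, so you can run all six transcripts on ambiguous samples without spending more antibody.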